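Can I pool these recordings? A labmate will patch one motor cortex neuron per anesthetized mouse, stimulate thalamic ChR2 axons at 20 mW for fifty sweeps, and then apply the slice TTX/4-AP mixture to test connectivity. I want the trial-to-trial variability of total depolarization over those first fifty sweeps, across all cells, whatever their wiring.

Best answer: A test transplanted between preparations always makes me pause, since its ingredients and doses may no longer fit. Slice-strength TTX might leave deep neurons firing in vivo and mislabel indirect inputs. For sorting cells under that light, the method is 1 mM topical TTX alone, which spares direct EPSPs without 4-AP and can calibrate a latency cutoff around 5 ms.

To affect you, though, the drugs would have to touch your sweeps or determine which cells you include. Your sweeps come first, no mouse supplies a second cell, and you ignore the labels. So go ahead: calculate variability within each cell and pool those values, with one replicate per mouse.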